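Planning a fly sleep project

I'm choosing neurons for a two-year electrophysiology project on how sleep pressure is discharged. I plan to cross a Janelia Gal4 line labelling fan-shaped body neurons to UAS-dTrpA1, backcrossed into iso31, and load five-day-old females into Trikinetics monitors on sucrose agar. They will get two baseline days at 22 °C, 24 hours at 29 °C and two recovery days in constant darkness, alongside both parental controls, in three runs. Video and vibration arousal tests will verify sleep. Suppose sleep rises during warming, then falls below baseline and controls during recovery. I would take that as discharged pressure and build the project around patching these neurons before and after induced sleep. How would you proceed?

Two inferences sit between this result and your recordings: that the induced sleep discharges pressure, and that the cells you will patch caused it.

The first is reasonably well protected. Warming alters sleep by itself, but both parental controls experience the same shift, and backcrossing reduces background differences. Beam counts could mistake paralysis or grooming for sleep, which your video and arousal tests address. Constant darkness allows circadian drift, but over two days that should be small and shared with controls. Reduced recovery sleep could reflect an aftereffect of prolonged stimulation or hunger from missed feeding, so discharge remains an interpretation, though a sensible working one.

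The second is more exposed. Janelia lines are usually chosen for their brain pattern, but their enhancer fragments often also drive expression in the ventral nerve cord. Warming the whole fly activates dTrpA1 in every labelled cell. Ascending cord neurons can promote sleep, and this is a particular concern for commonly used fan-shaped body drivers such as R23E10. A few such cells could produce real, reversible sleep and a subsequent drop, passing every control you list. Parental controls cannot locate the effect because neither expresses the driven channel. You might even record changes in fan-shaped body neurons afterwards simply because you had stimulated them, and spend two years on cells that did not cause the behaviour.

I would make one change before committing: repeat the experiment with dTrpA1 restricted to the brain, for example through an Otd-FLP intersection, imaging both brain and cord to confirm that expression is retained in your target cells and absent from plausible alternatives. Build the project on these neurons if both the sleep gain and the recovery drop persist. I cannot say that your particular line is misleading, but I am confident the risk justifies roughly a couple of months of crosses.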